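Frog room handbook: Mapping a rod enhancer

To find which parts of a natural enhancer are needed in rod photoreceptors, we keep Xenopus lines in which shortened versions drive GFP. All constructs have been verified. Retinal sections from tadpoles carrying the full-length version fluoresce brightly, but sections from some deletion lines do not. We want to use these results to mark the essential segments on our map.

1. Co-stain every nonfluorescent line for GFP and endogenous rhodopsin before calling any segment essential. Rods that have disappeared or changed identity cannot report on the enhancer, and correct constructs and bright related lines say nothing about this line's rods.

2. Examine the photoreceptor layer in about ten stage-matched tadpoles, with the full-length line alongside. The controls establish how many rods to expect and how strongly they label.

3. Score GFP in labelled rods as active, and normal rods without GFP as no detectable activity at that stage. Score absence of both signals as inconclusive, because the enhancer may have had no rods to act in.

4. Follow up double negatives. Restain if control sections on the same slide also failed. Otherwise, use a nuclear stain, another rod marker and an independent founder, since absent rhodopsin alone establishes neither cell death nor its cause.

5. Report inconclusive lines separately, with tadpole counts, and leave their segments unassigned. Treating them as negatives could put a false requirement on the map.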